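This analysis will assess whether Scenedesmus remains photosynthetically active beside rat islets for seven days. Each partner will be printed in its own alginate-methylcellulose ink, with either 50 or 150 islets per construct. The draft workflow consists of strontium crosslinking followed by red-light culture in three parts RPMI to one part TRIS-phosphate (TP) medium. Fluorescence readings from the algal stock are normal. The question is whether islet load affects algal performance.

The draft takes the algae directly from strontium into a medium that is mostly RPMI. That transition can cause delayed death at both islet loads, which could be mistaken for islet toxicity or conceal a real difference. A healthy stock does not exclude it.

**Handling.** Immediately after ten minutes in 70 mM SrCl₂, constructs will be drained and fully immersed for five minutes in TP containing 0.75 g/L sodium nitrate instead of ammonium chloride. Culture medium will follow. Immersion times will be recorded, and brief rinses will count as deviations because they protect poorly.

**Outcome.** Loads will be compared on days one, four and seven using Y(II) = (Fm′ − F)/Fm′, where F denotes steady fluorescence during illumination and Fm′ its pulse-saturated maximum.

**Controls.** Because support for the immersion comes from a single strain, we will include unsoaked co-cultures, soaked algae without islets and algae maintained in TP. Islet viability will be scored with and without immersion.

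**Interpretation.** Soaked algae may lag TP controls for four to seven days. Low early yields will therefore prompt a dissolved oxygen measurement before any construct is classed as failed.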